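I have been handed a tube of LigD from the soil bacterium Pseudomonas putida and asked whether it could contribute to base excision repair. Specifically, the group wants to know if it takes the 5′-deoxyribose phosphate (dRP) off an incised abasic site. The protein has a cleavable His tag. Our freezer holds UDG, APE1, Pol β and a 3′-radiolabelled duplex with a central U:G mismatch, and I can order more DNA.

I should run filled and gapped substrates side by side. Digesting our duplex leaves a one-base gap, which B. subtilis LigD must have filled before it visibly removes dRP. If mine behaves similarly, a cofactor-free assay would mislead me however good Pol β looked. That requirement rests on endpoint gels of one enzyme, so I need to check it.

For the gap, I'll use 0.6 mM MnCl₂ with no excess EDTA, adding 10 µM dCTP, 10 µM CTP or no nucleotide. For the filled version, I'll order neighbouring strands that leave no template base exposed. The downstream one gets the 3′ label and an overhanging 5′-phosphorylated deoxyuridine for UDG to convert. That version needs no nucleotide, and I'll try it with and without manganese.

My starting conditions will be 60 nM protein, 1 nM DNA and 30 minutes at 30°C, followed by 100 mM fresh borohydride on ice and 20% urea-PAGE. I'll score phosphorylated, adenylated and alkali-resistant joined products together against enzyme-free blanks.

If either substrate works, I'll trap the covalent adduct on it with borohydride. Cleaving the tag should shift that band if LigD is responsible.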